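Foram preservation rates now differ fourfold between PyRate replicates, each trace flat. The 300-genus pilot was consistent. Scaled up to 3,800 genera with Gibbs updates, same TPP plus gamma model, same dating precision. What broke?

My best bet is false convergence from combining Gibbs updates with the gamma model (-mG). On large datasets, replicates can settle at very different preservation rates, probably through poor mixing, and a stuck chain looks flat. The Gibbs option updates origination and extinction times, so it doesn't ensure that preservation mixes.

Rerun without -mG and compare replicates bin by bin. Gibbs should then closely match the standard sampler, but state that you now ignore preservation differences among genera.

The combination doesn't always fail, so check. Zoom in on the q and alpha traces, then run one age replicate twice with different seeds. Alongside that, rerun the pilot with Gibbs on and off, with and without -mG.

- If values barely move or the seeds disagree, it is mixing. With 3,800 genera the posterior is much narrower, so shrink the preservation proposals (-tQ) if acceptance is low, and update them more often (-fU).
- If the pilot fails only with Gibbs plus gamma, drop -mG, or drop -se_gibbs and run longer.
- If seeds agree but age replicates differ, the added genera probably bring occurrences that straddle bin boundaries. This is less likely with unchanged dating precision, and should mainly affect short or sparse bins, which you can merge.

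Check alpha across runs too. If it shifts along with all the q values, they are trading off.

Don't pool the logs until independent chains agree with ESS above 200. Failing that, or if you need -mG, use the standard sampler on major clades or time windows nearer the pilot's size.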